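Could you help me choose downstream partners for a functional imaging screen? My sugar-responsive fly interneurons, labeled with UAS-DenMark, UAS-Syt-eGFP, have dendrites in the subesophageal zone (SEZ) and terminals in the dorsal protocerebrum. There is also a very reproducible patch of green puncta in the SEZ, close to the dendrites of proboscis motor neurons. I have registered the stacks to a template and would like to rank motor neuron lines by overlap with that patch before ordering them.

First establish that the patch belongs to your cells. This reporter can give green SEZ staining with unrelated drivers, and such background would be just as reproducible as real boutons. Your ranking could then select motor neurons for being near an artifact. Support for this concern is limited and qualitative, so let your own stock decide.

1. Most importantly, cross that stock to flies with no Gal4. Stain, image and register the progeny in parallel with experimental brains, using identical settings.
2. Trace your interneurons separately with a membrane marker, ideally in single-cell clones.
3. Build the overlap mask only from puncta that follow those branches in single optical sections and clearly exceed the range of controls at that position. Avoid deleting the whole SEZ, since true terminals may lie amid background.
4. If the patch stays ambiguous, try tagged Bruchpilot-short with its own driverless control.
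5. Rank motor neurons against whatever signal survives.

Hold the order until then. Protocerebral partners are the better provisional candidates, subject to the same check, while local output remains an open question.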